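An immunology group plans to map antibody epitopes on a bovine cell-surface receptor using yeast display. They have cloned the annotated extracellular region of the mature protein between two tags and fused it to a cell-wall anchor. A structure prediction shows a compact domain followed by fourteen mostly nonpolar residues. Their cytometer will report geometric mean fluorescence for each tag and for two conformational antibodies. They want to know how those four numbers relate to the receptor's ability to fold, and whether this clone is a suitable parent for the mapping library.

Start with how the signals arise. Let D be the number of fusions reaching a cell's surface, L the fraction that are full length, and F the fraction of those correctly folded. Well above background, approximately:

N-terminal tag = a × D

C-terminal tag = b × D × L

Conformational antibody = c × D × L × F

Here a, b and c depend on reagents and instrument settings.

D belongs to the whole fusion. Because an extracellular annotation describes topology, it can include hydrophobic residues beyond the fold, as it does here. Such a stretch, like a retained native signal peptide, probably promotes aggregation and intracellular retention. Lowering D dims every signal, including the tag farthest from the stretch. If F also falls, antibody binding can nearly vanish. One construct therefore cannot distinguish a bad boundary from an unstable domain.

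The remedy is to change the boundary while holding the domain constant. Build a version without the fourteen residues, using a nearby exon junction if suitable, provided no structural cysteine, part of the fold or required epitope is lost. Induce both versions three times independently, and set voltages on a separate, well-displayed control.

For each stain, calculate R = untrimmed geometric mean ÷ trimmed geometric mean. The constants cancel. Low R for both tags indicates poorer display. Low R for only the C-terminal tag suggests truncation. An antibody R below the tag ratios suggests poorer folding as well, although values near background are only qualitative.

To confirm that the antibodies report F, heat cells for ten minutes at about 45 to 75 °C, cool them, and check that binding falls. Then choose the construct with the best binding and display.

If trimming restores only the tags, mutagenize the trimmed gene at about three nucleotide changes per copy and sort for binding relative to display. Verify hits with an unused antibody, heat denaturation and size-exclusion chromatography. The boundary effect rests on one protein and its mechanism is untested, so the measured ratios must decide.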